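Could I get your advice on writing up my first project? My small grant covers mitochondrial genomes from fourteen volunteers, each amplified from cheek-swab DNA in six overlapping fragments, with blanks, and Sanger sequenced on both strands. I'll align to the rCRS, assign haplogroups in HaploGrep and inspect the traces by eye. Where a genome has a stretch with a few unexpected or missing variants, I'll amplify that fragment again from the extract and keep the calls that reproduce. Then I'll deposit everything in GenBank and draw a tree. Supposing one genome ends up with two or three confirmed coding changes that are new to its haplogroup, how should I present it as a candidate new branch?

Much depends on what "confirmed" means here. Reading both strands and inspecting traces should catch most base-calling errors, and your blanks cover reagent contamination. The claim "new to its haplogroup" has two parts, however, and it is worth asking whether you have confirmed both. Your repeat supports the changes. The haplogroup rests mostly on five other tubes, and clean blanks cannot show whose DNA went into them. When one fragment disagrees with the rest, either side could be the intruder. Usually it is the lone fragment, but one mix-up affecting several reactions could leave that fragment as the volunteer's only real sequence, reproducible every time.

So when you repeat the odd fragment, also re-amplify at least one of the others from the original extract, choosing one with sites diagnostic for the assigned haplogroup. If those sites change, resequence the whole genome and classify it again, because the apparent novelty may vanish. If fresh data from both sides reproduce and fit one lineage, draw the genome as a tip within that haplogroup. List its private changes, state which fragments you verified, and describe it as a possible branch seen in one person.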